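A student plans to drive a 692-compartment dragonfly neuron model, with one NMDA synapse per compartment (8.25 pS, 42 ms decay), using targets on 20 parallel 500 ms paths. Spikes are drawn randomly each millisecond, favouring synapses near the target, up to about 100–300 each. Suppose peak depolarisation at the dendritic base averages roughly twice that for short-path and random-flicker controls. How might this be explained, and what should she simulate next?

I start with what each synapse does besides pass current. Its 42 ms decay leaves a trail of conductance, and, assuming the usual magnesium block, depolarisation makes its neighbours more effective. A single 8.25 pS event is tiny, but a hundred closely spaced events could build several hundred picosiemens before block. Across neighbouring compartments on a thin dendrite, that could plausibly become regenerative. A continuous target keeps arriving on primed membrane, whereas jumps and flicker abandon it.

The spike generator also sets the dose. Because 100–300 is a ceiling, conditions could receive different totals. A linear explanation would need roughly twice the effective input around the peak, which seems unlikely if target duration and drawing rules are shared, and the spike logs will settle it.

The cable itself also weights the input. A long path may cross a well-coupled branch and produce a high peak, while flicker averages over good and poor locations. Twenty paths reduce accidents of placement but don't remove that effect. Against it, clustered input loses driving force and normally sums less efficiently, so I doubt geometry supplies the whole doubling.

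My likeliest explanation is therefore local temporal summation amplified by NMDA voltage dependence. She should next replay identical spike trains with the magnesium block frozen at its resting value, then separately shorten the decay with charge matched. I expect both to shrink the advantage, and whatever survives freezing measures the passive contribution. Shuffling path segments and varying target speed would then test continuity and its time window.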